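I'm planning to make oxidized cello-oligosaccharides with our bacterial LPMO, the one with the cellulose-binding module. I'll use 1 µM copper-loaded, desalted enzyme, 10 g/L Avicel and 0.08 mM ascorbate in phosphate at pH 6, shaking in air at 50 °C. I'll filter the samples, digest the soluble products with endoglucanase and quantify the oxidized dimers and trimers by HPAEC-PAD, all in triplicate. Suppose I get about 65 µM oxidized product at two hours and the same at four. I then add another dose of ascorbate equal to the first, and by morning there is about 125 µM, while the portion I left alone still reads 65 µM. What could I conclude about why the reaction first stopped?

The first 80 µM of ascorbate gave about 65 µM oxidized product, and the second gave about 60 µM more. In air with no added peroxide, each oxidative cleavage costs roughly one ascorbate, whether oxygen is used directly or first reduced to hydrogen peroxide. The yields are therefore about 0.8 and 0.75 per ascorbate, close to the ceiling. Side reactions and oxidized ends left on the filtered cellulose could readily explain the remainder.

At millimolar ascorbate, more reductant might bring no gain or even lower the yield, because excess peroxide can destroy the copper site. That makes inactivation a natural suspect for a plateau, especially at 50 °C. This reaction sits at the low end, though, where product should track the dose, and it does. Dead enzyme would not be revived by ascorbate alone. Desalting should limit free copper, and the binding module should help keep the enzyme protected on its substrate.

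Running out of accessible cellulose also fits poorly. Avicel at 10 g/L contains about 60 mM glucose units, and although only a fraction is exposed, the same solids supported a second round. Oxygen is replenished by shaking, and slow transfer would delay product without stopping it. Product inhibition would have persisted after the addition. Slow release of already oxidized chains, or overnight evaporation, should also have raised the untouched portion, which stayed at 65 µM.

The sampling times do limit what I can say about enzyme health. The first round was over by two hours, perhaps much earlier, while the second had all night. A partly inactivated population could reach nearly the same endpoint more slowly. Similar yields therefore do not show that all the enzyme survived, but that does not alter the explanation for the stop.

I would conclude that the reaction first stopped because it had used up the ascorbate, with active enzyme and usable cellulose still present. Depletion is inferred here, since ascorbate was not measured, but the nearly proportional restart and the flat control make me quite sure. No further experiment is needed for that claim.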